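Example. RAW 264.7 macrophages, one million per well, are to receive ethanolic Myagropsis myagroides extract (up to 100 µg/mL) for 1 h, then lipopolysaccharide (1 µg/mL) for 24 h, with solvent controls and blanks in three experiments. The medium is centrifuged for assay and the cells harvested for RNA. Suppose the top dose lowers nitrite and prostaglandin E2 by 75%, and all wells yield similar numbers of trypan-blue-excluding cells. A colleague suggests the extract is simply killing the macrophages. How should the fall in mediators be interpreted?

The obvious reading is that the extract suppresses the response to lipopolysaccharide. Killing could imitate this, since fewer macrophages release less nitric oxide and prostaglandin E2. To explain a 75% fall, however, roughly three quarters of the cells would have to be lost early in the incubation, or more if they died later. That would leave far fewer cells excluding trypan blue, yet the counts are similar in all wells. Counting error of perhaps 10–20% could not conceal a fourfold difference, and the solvent controls account for the vehicle. The anti-inflammatory reading therefore holds: at 100 µg/mL, the extract lowers output of both mediators per living cell by about 75%.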